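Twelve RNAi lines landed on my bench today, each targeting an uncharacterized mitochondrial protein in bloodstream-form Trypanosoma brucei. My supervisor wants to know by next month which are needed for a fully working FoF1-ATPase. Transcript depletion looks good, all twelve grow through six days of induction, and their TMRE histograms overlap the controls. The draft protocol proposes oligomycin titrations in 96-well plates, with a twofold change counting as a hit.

That cutoff worries me. The enzyme has so much reserve that losing nine tenths of a subunit can go unnoticed, and oligomycin would barely reach twofold even then. Milder defects would vanish.

I want carboxyatractyloside as the probe. It shuts the ADP/ATP carrier upstream, and I can hope for shifts of tenfold or more. Perhaps scarce complexes cannot cope with scarce substrate, or carrier levels fall too. Neither is established, and the evidence is slim, so I will compare both drugs on parental cells and an OSCP knockdown first. I must also price millimolar dosing and check solubility.

For the screen, I will induce for four days, adjusting by immunoblot. Each plate gets both induction states, separate drug-free controls and ten threefold doses. From resazurin fits I will take EC50(uninduced)/EC50(induced), giving a lower bound where uninduced cells never reach half inhibition. Parental log ratios will set my cutoff.

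Hits then need blue native blots, carrier blots and safranin O assays. I will not translate shift size into percentage loss.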